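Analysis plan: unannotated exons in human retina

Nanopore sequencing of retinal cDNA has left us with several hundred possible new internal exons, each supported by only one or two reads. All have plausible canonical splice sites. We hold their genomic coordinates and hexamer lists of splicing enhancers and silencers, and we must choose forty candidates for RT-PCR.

We will score each candidate against its own introns, because exonic motif density alone rewards any sequence in a favorable region. Real exons differ from their surroundings, whereas most pseudo-exons do not.

For each list, De will be the fraction of exonic positions covered by motifs, omitting three nucleotides at each end. Di will be that fraction across 100 intronic nucleotides per side, skipping 20 before the exon and 6 after. We will calculate (De − Di) / max(De, Di), assigning zero when both are zero, and prioritize positive enhancer and negative silencer scores.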